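When you use a TGFβ receptor inhibitor to test whether matrix remodeling depends on the receptor, too high a dose can drive the remodeling you meant to block. In clusters of TGFβ-preactivated human dermal fibroblasts in 3D collagen, LY2109761 suppresses TGFβ-induced remodeling at 2 µM, loses that effect above 10 µM, and at 20 µM induces remodeling without added TGFβ. At both 2 and 20 µM, SMAD signaling stays silent and cells stay viable. One generous dose therefore passes the usual checks while falsely suggesting that the cells no longer need the receptor.

The high dose drives remodeling through MEK–ERK: it raises ERK phosphorylation in 2D culture, and MEK inhibition blocks the remodeling in 3D. One possible explanation is that the drug hits an unrelated target; another is that it acts through its known receptor targets independently of SMAD. The procedure is the same either way.

1. Titrate against remodeling itself, in threefold steps from 20 µM to below 1 µM, adding inhibitor 90 minutes before TGFβ and reading at 72 hours.

2. Include inhibitor without TGFβ, especially at the top dose, with matched DMSO at no more than 0.2%.

3. Compare the doses individually. Suppression that disappears as the dose rises shows a rebound, and remodeling above vehicle with inhibitor alone shows stimulation by the drug.

4. Choose a dose that suppresses remodeling. For LY2109761 in these cells, use 2 µM, and compare with vehicle to see how complete the suppression is. If no dose works, check SMAD blockade and widen the series.

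GW788388 also loses suppression above 10 µM in this system, but don't assume that it shares the MEK dependence or stimulates remodeling on its own. Check first with other inhibitors, fibroblasts, assays or dosing schedules, and don't assume that the rebound carries over to animals. The turning point is approximate, so do not treat 10 µM as a safe ceiling.

LY2109761 at 20 µM still works if your only aim is to silence a SMAD reporter. Your usual dose is also fine for remodeling if it suppresses it without toxicity or stimulation in the inhibitor-only wells. But if remodeling persists at a high dose despite silent SMAD, lower the dose and test the inhibitor alone before concluding that the cells are persistently activated or receptor independent.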